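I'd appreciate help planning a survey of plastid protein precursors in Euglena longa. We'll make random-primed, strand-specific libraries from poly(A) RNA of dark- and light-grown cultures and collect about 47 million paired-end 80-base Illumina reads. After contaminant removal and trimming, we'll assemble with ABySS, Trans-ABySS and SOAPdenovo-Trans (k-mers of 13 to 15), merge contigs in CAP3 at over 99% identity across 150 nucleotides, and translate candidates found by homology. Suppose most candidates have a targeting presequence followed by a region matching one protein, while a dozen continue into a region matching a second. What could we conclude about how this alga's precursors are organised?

These assemblers chain reads through shared k-mers, which works when a k-mer usually belongs to just one transcript. There are only about 67 million possible 13-mers and a billion 15-mers, against probably tens of millions of transcriptome bases. Unrelated transcripts will therefore often share k-mers by chance, and a dozen false joins is quite plausible. CAP3's strict overlap rule cannot undo joins already inside contigs.

You could conclude that most recovered precursors have the conventional layout of one presequence and one protein, but the dozen would not yet establish fusions. Euglena does make plastid polyproteins, such as tandem Rubisco small subunits, so they could be real, yet an in-frame chimera would look the same.

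Reassemble with k-mers of roughly 31 to 55, then map the reads back, looking for even coverage and for reads and pairs spanning each junction. Confirm the survivors by RT-PCR and sequencing, or with long reads. Those with a verified continuous reading frame can be called fused precursors, though cleavage after import would need protein evidence.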